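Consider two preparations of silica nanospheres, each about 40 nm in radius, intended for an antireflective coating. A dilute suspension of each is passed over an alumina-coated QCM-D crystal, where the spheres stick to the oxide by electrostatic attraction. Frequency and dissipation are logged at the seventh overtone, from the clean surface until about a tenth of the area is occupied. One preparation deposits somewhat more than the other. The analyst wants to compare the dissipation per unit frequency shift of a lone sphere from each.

A ratio taken hastily from the final readings would mix the effects of crowding into the single-sphere value. Extrapolation normally removes them. It fails for particles suspended on linkers, whose ratio keeps climbing as roughly |Δf|^−0.15 when coverage falls. These spheres, however, rest on the oxide itself, so the standard treatment holds. Plot ΔD/|Δf| against |Δf| for each preparation, keeping the points above the noise and below about 5% coverage. Fit a straight line to each set and compare the intercepts at zero frequency shift.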